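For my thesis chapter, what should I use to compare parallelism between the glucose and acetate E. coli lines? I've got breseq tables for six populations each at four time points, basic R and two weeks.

I'd use gene-level Dice similarity with a permutation test, run with and without mutations seen at only one time point. It needs little R and fits comfortably into two weeks.

Combine the breseq results with gdtools COMPARE, remove ancestral variants and calls in repeats, and apply one frequency cutoff, say 10%. Keep nonsynonymous changes, indels and IS insertions affecting a single gene, and assign intergenic mutations within about 150 bp upstream of a start codon to that gene. List large deletions and amplifications separately, checking the unassigned junction evidence for missed events. Then build two presence/absence matrices with twelve rows and one column per gene: one from all mutations, and one from those detected at two or more time points in the same population, counted before collapsing to genes. One-off calls can pass the cutoff and add unshared genes, so a treatment with more of them can look less parallel.

With the vegan package, 1 - vegdist(x, method = "bray", binary = TRUE) gives Dice similarity. Report the means within glucose, within acetate and between treatments. The difference between the two within-treatment means tells you whether one is more parallel, while within versus between tells you whether they select different genes. Test both by recalculating over all 924 ways of assigning six populations to each treatment, using combn(12, 6). Shuffle whole populations, because the pairwise scores aren't independent, and avoid treating time points as replicates.

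Report both versions, basing claims about lasting change on the persistent one. If the gap shrinks towards zero and the less parallel treatment has more one-off genes, those probably explain it. Four time points can miss real persistence, so also try restoring high-frequency mutations first seen in the final sample.

Plot mean similarity over time, and add a grid showing which populations have mutations in each recurrent gene. Fisher's exact test can flag treatment-specific genes, but even five of six versus none gives only p = 0.015 before correction, so keep that part descriptive.

Bray-Curtis on summed allele frequencies per gene is better if many mutations are far from fixation. If mutation counts differ greatly, compare the observed overlap with simulations that scatter each population's mutations across genes by length, though this won't correct for one-off calls. Check for mutators first, since one can drag down a group's mean, and report results with and without them.

Spend the first week on the matrices and tests, leaving the second for figures, writing and reruns at 5% and 20% cutoffs.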